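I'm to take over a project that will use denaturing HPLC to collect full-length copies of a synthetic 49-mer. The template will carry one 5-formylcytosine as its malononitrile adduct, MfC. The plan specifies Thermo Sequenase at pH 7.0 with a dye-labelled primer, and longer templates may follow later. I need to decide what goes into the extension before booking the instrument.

Like most people, I'd reach for more dATP, since MfC is supposed to read as T. But this enzyme adds G there too, and adding A stalls it, so I'd be sending more material into the truncated fractions. Tilting the pool towards G gets more copies finished, though I'll still have short products to separate. If the longer templates respond likewise when I compare against equal dNTPs, they can share the recipe. For the 49-mer, I'm using 37.5 µM dATP and 150 µM dGTP, with dCTP and dTTP at 75 µM apiece.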